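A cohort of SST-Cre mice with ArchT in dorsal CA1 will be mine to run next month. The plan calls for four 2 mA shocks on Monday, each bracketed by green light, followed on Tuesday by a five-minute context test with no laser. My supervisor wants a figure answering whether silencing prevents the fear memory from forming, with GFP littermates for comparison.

The light accompanies every shock and then never comes back. That matters, because shock-paired silencing of these cells leaves fear that renewed silencing brings out. Tuesday's freezing may well be low, as has been reported for CA1, without answering my supervisor's question. With the literature split between labs, I want a direct test in this cohort.

I can extend Tuesday's five minutes with 3 minutes of Monday's light and 2 more without it. Minutes one to three give recall, and minutes four and five give baseline. Since silencing can also interfere with recall there, each mouse gets the same session in a novel chamber, with order counterbalanced. I must add ArchT mice shocked without light, plus a 3-minute-off, 3-minute-on session before training.

If only the light-trained ArchT mice show a reversible rise, in either chamber, my caption will say that a fear association was stored. Whether it includes the context would remain unknown. I'll suggest impaired formation or consolidation only if recall is low, neither chamber shows a rise, silencing is verified and controls learned. I'm reserving the second chamber today.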